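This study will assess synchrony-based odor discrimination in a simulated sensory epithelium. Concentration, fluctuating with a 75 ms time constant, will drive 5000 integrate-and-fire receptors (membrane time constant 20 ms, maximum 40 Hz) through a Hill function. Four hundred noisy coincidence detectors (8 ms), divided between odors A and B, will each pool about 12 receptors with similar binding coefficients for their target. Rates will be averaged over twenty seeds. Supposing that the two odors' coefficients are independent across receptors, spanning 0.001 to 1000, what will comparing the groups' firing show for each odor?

Receptors with similar coefficients for the presented odor receive nearly the same fluctuating drive. Their 20 ms membranes can follow 75 ms fluctuations, which tend to align their spikes, so a matching detector receives volleys of up to twelve inputs. Because the two sets of coefficients are independent, a detector for the other odor samples a random mixture of sensitivities and receives fewer aligned spikes.

The Hill function also flattens the fluctuations at its extremes. Across six decades, some receptors will be silent and others will fire almost regularly near 40 Hz, with little stimulus locking. This reduces the number of informative detectors, but erasing the difference would require almost no receptors in the responsive range. Assuming roughly logarithmic spacing and a mid-range concentration, a substantial band remains. Saturated receptors could also stay aligned through identical starting voltages, which randomised initial states prevent.

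Pooling by affinity has a second effect, in that it groups receptors by firing rate. Both detector groups receive about the same average input, but the matching group contains uniformly active and uniformly silent pools, which a threshold can turn into higher mean output. Roughly, twelve unsynchronised inputs at 40 Hz sustain 3.8 single-spike depolarisations over 8 ms, against about two for a mixed pool and up to twelve for a volley. Rate would dominate with a threshold near four, but a detector requiring most inputs to coincide should respond mainly to volleys. Either contribution favours the matching group.

Odor A should therefore produce higher mean firing in the A detectors, and odor B in the B detectors, with approximately symmetric results and a low background in the other group. The response will be concentrated in a subset of matching detectors. To quantify the share due to synchrony, each receptor's spike train can be shifted independently by well over 75 ms, preserving rates while removing alignment.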